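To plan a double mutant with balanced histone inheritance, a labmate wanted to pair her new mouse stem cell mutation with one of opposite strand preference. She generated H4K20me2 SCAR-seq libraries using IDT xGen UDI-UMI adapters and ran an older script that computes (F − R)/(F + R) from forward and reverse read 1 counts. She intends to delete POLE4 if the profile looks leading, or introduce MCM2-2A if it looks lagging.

As it stands, she risks combining two mutations that push histones the same way. Her adapters reportedly return the nascent strand's complement, whereas the script assumes conventional adapter geometry. She should rescore with **(R − F)/(R + F)** before choosing. Leading bias then appears as negative values left of initiation zones and positive values to the right.

Because evidence for this adapter behaviour is slim, she should also run existing MCM2-2A cells through the same preparation and script, and begin editing only once their H4K20me2 shows its known leading preference.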